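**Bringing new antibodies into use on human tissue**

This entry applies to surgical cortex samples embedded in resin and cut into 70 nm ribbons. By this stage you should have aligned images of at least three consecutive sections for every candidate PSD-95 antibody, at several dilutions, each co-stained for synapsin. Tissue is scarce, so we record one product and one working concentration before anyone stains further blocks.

These images contain spots from synaptic protein, extrasynaptic protein and stray binding. As a validated antibody is diluted, spots at synapses and elsewhere drop out roughly in proportion. A hundredfold weaker stain may therefore look just as specific while revealing only about half to an eighth as many synapses.

1. Standardize each channel by its own mean and SD, then apply the standard normal cumulative distribution. This expresses bright and dim stains as foreground probabilities.
2. Multiply these across 0.2 × 0.2 µm and demand signal on two successive sections, to exclude specks.
3. Combine PSD-95 and synapsin probabilities within 0.6 µm, since they lie across the cleft. Start thresholding at 0.9, verify visually, and keep one cutoff so counts are comparable.
4. **Record a dilution that maintains detected synapses per µm³.** This measure exposes lost labeling. Sacrifice it only for a large gain in synaptic fraction (synapses divided by PSD-95 puncta).
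5. Select the product mainly by that fraction, because it is fairly insensitive to concentration. Density settles ties.
6. File both dilution curves, because our expectations come from sparse mouse data.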